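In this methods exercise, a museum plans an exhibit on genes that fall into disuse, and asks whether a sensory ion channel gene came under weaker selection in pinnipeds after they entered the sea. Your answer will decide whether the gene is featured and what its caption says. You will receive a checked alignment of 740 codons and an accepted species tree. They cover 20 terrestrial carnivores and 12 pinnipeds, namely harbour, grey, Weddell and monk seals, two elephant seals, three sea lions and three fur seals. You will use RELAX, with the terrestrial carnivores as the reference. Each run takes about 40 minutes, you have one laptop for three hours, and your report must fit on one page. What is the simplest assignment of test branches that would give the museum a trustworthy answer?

The obvious assignment labels every pinniped branch as test. RELAX then fits one intensity parameter, K, to them all, with values below one indicating relaxation.

Alignment error and a wrong topology are unlikely to undermine this, since the alignment is checked and the tree accepted. Twelve species and 740 codons should give reasonable power for a strong effect. Testing only the stem would be simpler, but that branch probably mixes terrestrial and marine history and omits most time spent at sea.

The harder issue is whether one K describes everybody. The sample contains two long-separated families, six true seals and six eared seals, which differ in diving, insulation and time ashore. Strong relaxation in one could produce a significant pooled result while the other retains a fully constrained gene. A caption blaming life at sea would then mislead. Opposing shifts could also cancel. Neither is known to have happened here, but a pooled run cannot exclude them.

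Separate family tests address this and are affordable: two runs take 2 × 40 = 80 of the 180 minutes. Each has less power, so a nonsignificant result alone would not show that the families differ.

The recommended assignment is therefore two runs, one testing all true seal branches and the other all eared seal branches, each including its family stem. Both use the same terrestrial reference, leaving the other family and the shared pinniped stem unclassified. Report each K with its uncertainty.

Significant relaxation in both would support a caption about seals and sea lions, relaxation in one would justify naming only that family, and neither would mean leaving the gene out. Confidence in this design is fairly high, although the outcome cannot be predicted from the facts given. As the one precaution, the caption should say “weaker selection” unless disabling mutations support “disuse”.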